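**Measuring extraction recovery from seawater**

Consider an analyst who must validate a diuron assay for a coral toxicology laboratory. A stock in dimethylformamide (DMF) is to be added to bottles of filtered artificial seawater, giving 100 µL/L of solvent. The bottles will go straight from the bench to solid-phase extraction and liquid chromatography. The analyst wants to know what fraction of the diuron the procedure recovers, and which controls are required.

The detail that matters is that these bottles hold no coral. DMF needs special attention when living fragments are exposed to it, because it makes at least one *Montipora digitata* clone eject mesenterial filaments while the usual health measures appear normal. Here there is no animal to respond, and the result is purely chemical. Ordinary analytical controls are sufficient.

1. Prepare calibration standards spanning the concentrations expected in the final extracts.

2. Carry unspiked seawater through the whole procedure. This blank reveals contamination from the water, cartridges or glassware.

3. Process seawater containing 100 µL/L of DMF alone, to confirm that the solvent contributes no interfering peak.

4. Spike replicate bottles at low, middle and high diuron concentrations within the intended working range. Keep all levels below solubility and mix thoroughly.

5. Extract and analyse each bottle exactly as future samples will be treated, including the rinse that removes salt from the cartridge. Convert each result back to a concentration in the original water.

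6. Calculate percentage recovery as 100 × (concentration found in the spiked sample − concentration found in the unspiked sample) ÷ concentration added.

7. Report the mean and relative standard deviation at each level, and compare them with acceptance limits chosen in advance. If recovery is poor, spike a blank extract just before injection. A correct reading from that extract points to losses during extraction, whereas an incorrect one points to calibration or matrix effects.

Replacing the DMF stock with powder stirred in seawater would make this task harder. A recovery calculation depends on knowing exactly how much was added, and a small volume of concentrated stock provides that knowledge. The analyst should therefore spike from the DMF stock as planned, run the ordinary blanks, and accept the assay if recovery and precision meet the laboratory's limits.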